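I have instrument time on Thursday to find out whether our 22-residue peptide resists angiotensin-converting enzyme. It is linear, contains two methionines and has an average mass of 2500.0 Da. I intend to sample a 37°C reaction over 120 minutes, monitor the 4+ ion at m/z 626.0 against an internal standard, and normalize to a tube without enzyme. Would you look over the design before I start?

The essential change is to record 630.0 and 634.0 too. These correspond to your whole peptide carrying one and two extra oxygens. Such forms can build to almost half the material in 120 minutes, making a resistant peptide look vulnerable at 626.0.

Your control tube will not dependably cancel that loss, since oxidation might be tied to the enzyme preparation. Support for this is slim, but measuring the oxidized forms in both tubes will show what yours does.

Take a baseline before adding enzyme, and mix every aliquot with an equal volume of 0.5 M EDTA. Begin Thursday with full scans of the baseline and final samples to catch fragments or further oxidation. Then integrate each full-length peak at its own retention time and compute:

R = (area at 626.0 + all oxidized areas)/internal standard area

Plot 100 × R(t)/R(0). If it drifts as oxidation increases, calibrate responses with deliberately oxidized peptide. A level plot without fragments supports resistance, as long as angiotensin I is cleaved alongside. Give the oxidized percentage separately.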